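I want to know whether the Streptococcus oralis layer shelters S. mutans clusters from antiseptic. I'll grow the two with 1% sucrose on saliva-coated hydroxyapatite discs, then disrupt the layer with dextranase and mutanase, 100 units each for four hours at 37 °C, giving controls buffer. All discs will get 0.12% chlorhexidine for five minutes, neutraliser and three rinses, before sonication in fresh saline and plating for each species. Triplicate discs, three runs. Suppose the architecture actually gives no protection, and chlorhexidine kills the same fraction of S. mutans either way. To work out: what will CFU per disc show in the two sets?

Your final count is the number of cells that both survive and stay on the disc, so consider what leaves before sonication. Dextranase and mutanase digest the glucans that hold S. mutans clusters together and anchor them. Over four hours they can release living cells, and loosened clumps will then leave with the chlorhexidine, neutraliser and three rinses. Buffer controls keep their matrix and will look fine. Even showing that the enzymes don't kill bacteria would miss this loss.

It is likely to be substantial, because attachment in sucrose depends heavily on glucan. For illustration, if both sets start with 10^8 cells and 10% survive, controls yield 10^7 CFU, while digested discs retaining a fifth of their cells yield 2 × 10^6. Digestion could also raise counts by helping clumps separate, but with adequate sonication that should be the smaller effect.

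Expect fewer S. mutans CFU on the enzyme-treated discs, falsely suggesting that the intact architecture gave shelter. Add enzyme and buffer sets that receive vehicle instead of chlorhexidine, with identical neutralisation and rinses, and compare surviving fractions within each pretreatment. Plate the removed liquids too, promptly neutralised, to account for detached cells.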